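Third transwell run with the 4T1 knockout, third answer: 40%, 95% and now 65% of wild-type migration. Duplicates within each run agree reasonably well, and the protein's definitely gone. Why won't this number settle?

Most likely the cells start each run in a different state, since agreeing duplicates point to something shared within a day's preparation. 4T1 cells overgrow quickly, and if the lines grow at different rates, you're harvesting them at different confluences. Plate both to reach about 70%, and match passage, starvation and trypsin times.

Next comes unequal loading. These cells clump, and one miscount goes into both duplicates. Strain them, count viable cells twice, and seed the same suspensions into ordinary wells to check input and normalize to it.

The third candidate is the endpoint. If wild type plateaus on a fast day, the knockout catches up. Try 8, 16 and 24 hours with one serum lot, and choose an early time when counts are still rising.

Look at your raw counts first. If the 95% run had unusually high counts for both lines, suspect saturation. If wild type was unusually low, suspect its condition or a weak gradient. If only the knockout moves, check its preparation.

Then do three or four standardized runs with serum-free controls and analyze the log ratios, treating each run as one replicate. Your results could reflect a modest defect plus ordinary noise, but don't establish one yet. If the scatter persists, test for mycoplasma and compare a second clone or a rescue. Also look at the upper surface before swabbing. If one line clumps more, its cells may be holding each other back, so compare 20,000 and 200,000 cells per 24-well insert at the same early time to see whether crowding shifts the ratio.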